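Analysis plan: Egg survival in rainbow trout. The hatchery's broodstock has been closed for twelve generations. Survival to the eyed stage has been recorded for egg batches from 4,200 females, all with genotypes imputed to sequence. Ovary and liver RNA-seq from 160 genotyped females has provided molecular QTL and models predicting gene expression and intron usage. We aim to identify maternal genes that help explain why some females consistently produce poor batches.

Standard practice pairs dosage-based prediction models with an additive GWAS, which weakens any locus acting only in homozygotes. For a fully recessive allele of frequency q, about 2q/(1+q) of the chi-square survives, or under a fifth at q = 0.1. Our central decision is to carry recessive statistics into the gene-level analyses while keeping the dosage models. This is workable because the same haplotype can affect RNA additively and egg survival recessively.

1. We will fit three mixed models with a genomic relationship matrix, coding reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Minor allele and tested homozygote frequencies must exceed 0.5%.
2. We will build one recessive file from the coding with the smaller P at each variant, multiplying 1/0/0 effects by −1 to align them with the alternate allele.
3. If its peaks exceed the additive ones, this whole file, including nonsignificant variants, will go to both S-PrediXcan and colocalization. Loci better described additively will retain additive statistics.
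4. S-PrediXcan will calculate Z = Σ w·z·σ(variant)/σ(prediction), where w is the dosage weight, z the GWAS z-score and σ a standard deviation. Genes and intron clusters will receive separate Bonferroni thresholds.
5. We will apply coloc.abf around peaks with P < 5×10⁻⁸ and retain significant genes with PP.H4 above 0.8. Windows will follow linkage disequilibrium measured in this stock. Failure in one tissue will not exclude a gene.
6. We will condition on the best colocalized variant to verify that the peak vanishes, then plot survival and the molecular phenotype by genotype to confirm inheritance and direction.

Gene P values will be approximate, because selecting a coding inflates significance and dosage correlations imperfectly describe recessive tests. Experience is confined to one cattle breed, so we will examine inflation away from peaks and treat colocalization as mandatory. We expect no benefit if loci are additive or homozygotes are rare, and tightly linked genes may remain unresolved.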